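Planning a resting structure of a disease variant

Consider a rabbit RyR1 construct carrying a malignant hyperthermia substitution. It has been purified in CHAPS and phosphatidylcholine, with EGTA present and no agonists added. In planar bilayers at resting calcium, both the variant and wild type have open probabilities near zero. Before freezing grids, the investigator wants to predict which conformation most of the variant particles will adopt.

Resting recordings suggest a closed pore, but CHAPS with lipid can act as an activator, opening most of a sensitized mutant while wild type stays closed. To expose that sensitivity, record both channels with 2 mM ATP at 40 nM free calcium. If the variant opens much more, plan for a possible open majority. Interpret its class fractions only against wild type prepared and processed identically, and never as physiological open probabilities. The evidence is limited and mutants differ, so classify a pilot dataset first.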